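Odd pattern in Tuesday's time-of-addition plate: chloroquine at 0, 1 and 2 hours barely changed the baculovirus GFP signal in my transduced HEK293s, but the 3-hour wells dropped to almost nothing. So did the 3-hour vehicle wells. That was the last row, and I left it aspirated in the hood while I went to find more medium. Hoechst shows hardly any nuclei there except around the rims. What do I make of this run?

The 3-hour row almost certainly dried out. The vehicle wells failed too, and nuclei surviving only at the rims are typical, because the meniscus keeps the edges wet. Exclude that row, since it says nothing about chloroquine.

The earlier rows are usable if their nuclear counts and vehicle signals look normal. However, baculovirus entry needs endosomal acidification, so I would have expected inhibition at time zero. Until you see that, you can't interpret the timing. These are the likely reasons, in order:

1. The block was too weak or too late. Try 25, 50 and 100 µM fresh chloroquine, starting an hour before virus and maintained through medium changes, and check nuclear counts for toxicity.
2. The inoculum acidified the medium. Insect medium is around pH 6.2, and acidity reduces chloroquine uptake. Keep the inoculum small and buffer to pH 7.4 with HEPES.
3. Too much virus masked partial inhibition. Aim for 20 to 30% GFP-positive cells.

Run a small pretreatment plate first, including 50 nM bafilomycin A1. If only bafilomycin works, use it for the time course, or try 20 mM ammonium chloride for a faster block. If neither drug works, check untransduced wells and the inoculum for background fluorescence.

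Next time, have warm medium in the hood before aspirating, or simply add drug as a 10× concentrate.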